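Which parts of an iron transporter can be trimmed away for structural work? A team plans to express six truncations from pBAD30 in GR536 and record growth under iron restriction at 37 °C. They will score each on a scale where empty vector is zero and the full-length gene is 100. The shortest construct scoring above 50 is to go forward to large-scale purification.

**1. Could a nonfunctional truncation be chosen?**

Yes. GR536 has a resident prophage, and empty pBAD30 promotes its host's lysis, pushing the scale's zero too low. Even an irrelevant insert can lessen that lysis. A dead fragment could thus score well, and the team could discard an essential domain.

**2. How should the scale be rebuilt?**

Set zero with an unrelated insert or a vector lacking the cloning site. Using one growth measure throughout, calculate 100 × (truncation − new control) / (full length − new control). This is meaningful only if the full-length gene itself clearly beats that control. Grow plasmid-free cells too, and ideally an inactive full-length mutant, since residual lysis is possible. Run the whole set without antibiotic at restricted and replete iron levels.

**3. Which construct should be purified?**

Shortlist those that surpass both the plasmid-free cells and the new control specifically when iron is limiting, and rank them on the rebuilt scale. Purify the shortest high-scoring one whose activity is confirmed by a direct uptake measurement.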